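Anyone growing cells would assume that two bottles poured from one batch of medium contain the same vitamins. Yet adding keto isoleucine to one can deplete its riboflavin before it meets a cell, apparently by speeding degradation. Calculations that borrow the other bottle's value then go wrong. I mention this because any solution that can react while standing may outlive its description.

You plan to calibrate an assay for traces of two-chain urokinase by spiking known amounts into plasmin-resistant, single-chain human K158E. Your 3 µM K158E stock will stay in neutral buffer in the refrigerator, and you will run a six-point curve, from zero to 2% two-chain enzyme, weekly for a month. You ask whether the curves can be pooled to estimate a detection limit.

Pooling assumes an unchanging stock, just as the cell grower assumes unchanging medium. The mechanism differs, and your trouble would be the product gained: every standard would contain more active enzyme than you added. The intercept would creep upward, and your detection limit would look worse than it is.

K158E can indeed be cleaved after residue 158 at 4 °C, apparently by urokinase itself. The evidence is limited, but a month's activation could rival your highest spike while looking like intrinsic background. Keep the stock in 10 mM benzamidine from the outset. For each curve, clear one aliquot of inhibitor by size exclusion, spike it, and read it at once. Plot the unspiked rate against storage time, and pool only if it stays within replicate error of fresh protein.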